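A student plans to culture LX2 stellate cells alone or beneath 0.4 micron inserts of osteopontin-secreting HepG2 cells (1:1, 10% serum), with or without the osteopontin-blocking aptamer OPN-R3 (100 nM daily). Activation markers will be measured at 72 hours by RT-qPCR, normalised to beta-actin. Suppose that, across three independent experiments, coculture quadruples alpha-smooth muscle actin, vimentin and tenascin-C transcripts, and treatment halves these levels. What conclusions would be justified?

I first ask what separates cocultured LX2 cells from those grown alone. Serum and plastic are shared, and the membrane keeps the populations apart, so the RNA is stellate cell RNA and the influence travels through the medium.

Treated wells differ by receiving an oligonucleotide as well as by having osteopontin blocked. Could that alone halve three transcripts? At 100 nM daily, without a transfection reagent, little of a short RNA aptamer should reach the cytoplasm, and even complete accumulation would give only about 300 nM. A nonspecific twofold suppression seems unlikely. The treated monoculture also provides a check on general suppression, while a non-binding mutant aptamer would strengthen the attribution.

Would beta-actin really cancel out? It can rise as stellate cells activate, but that would understate the induction and its reversal. Manufacturing this pattern would require beta-actin to fall fourfold in coculture and then double with aptamer, which is implausible and should be visible in raw Ct values at equal RNA input.

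I would conclude that HepG2 coculture induces an activation-associated transcript pattern in LX2 cells without contact, and that extracellular osteopontin very likely contributes substantially. Treatment takes the markers from fourfold to about twofold baseline, so the reversal is partial, reflecting either incomplete blockade or other signals. I would keep the claim at the transcript level and leave the source of the active osteopontin open, since the aptamer would also block any made by the LX2 cells.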